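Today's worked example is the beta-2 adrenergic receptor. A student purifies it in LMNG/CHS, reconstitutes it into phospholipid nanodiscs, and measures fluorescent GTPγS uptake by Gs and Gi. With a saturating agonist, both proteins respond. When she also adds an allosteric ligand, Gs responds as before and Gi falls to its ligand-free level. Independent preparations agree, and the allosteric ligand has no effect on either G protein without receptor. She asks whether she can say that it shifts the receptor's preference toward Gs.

Whenever one response vanishes, ask where the receptor was sitting during the measurement. If the answer is a detergent micelle, you should hesitate, because detergent can knock out one partner under one ligand condition and leave the others working. You would then need to make the comparison again in lipid.

Now look at her procedure. She used detergent for purification, but she made her measurements in nanodiscs, where the receptor sits in a phospholipid bilayer. A missing bilayer cannot explain her missing signal, and moving the sample into bicelles is unnecessary.

So she reads the experiment in the normal way. She compares each treatment with the ligand-free nanodisc sample for that G protein, and she directly compares agonist alone with agonist plus allosteric ligand. Gi activation falls, Gs activation holds, and the receptor-free control argues against a direct action on the G proteins. Yes, she can say that the ligand shifts coupling toward Gs in these nanodiscs, stating the lipids she used. Extending that claim to living cells would take the usual cellular assays with both ligands present.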